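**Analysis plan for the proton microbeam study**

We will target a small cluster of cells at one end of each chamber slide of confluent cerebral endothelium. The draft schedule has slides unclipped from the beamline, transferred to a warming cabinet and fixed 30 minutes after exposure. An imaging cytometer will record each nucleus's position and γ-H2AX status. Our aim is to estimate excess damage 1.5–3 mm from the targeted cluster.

The primary estimate will come from additional slides left warm and immobile on the beamline until fixation. Transfer could suppress distant damage, because mixing probably thins out the messengers through which cells renew the signal. Transferred shams cannot expose this, as they lack the signal altogether.

Each handling group will have its own shams. We will report sham-subtracted percentages at 1.5–3 mm and take stationary minus transferred as the bias. Because prior support is limited, we will assume no correction factor. If stationary slides prove impossible, results will be declared probable underestimates.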